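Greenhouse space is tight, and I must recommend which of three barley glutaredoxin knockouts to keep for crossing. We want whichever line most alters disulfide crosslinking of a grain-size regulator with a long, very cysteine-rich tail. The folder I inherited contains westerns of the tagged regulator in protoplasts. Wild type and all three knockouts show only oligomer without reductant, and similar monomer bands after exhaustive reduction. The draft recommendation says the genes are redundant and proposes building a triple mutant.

A triple mutant would cost several generations, and these blots do not establish redundancy. Wild type is already entirely oligomeric. A knockout could double the bonds holding each subunit and look the same, while exhaustive reduction would remove the evidence. Before choosing plants, I need to see how readily each line's oligomers come apart, since subunits with fewer bonds should escape sooner.

1. I will make fresh reductant-free lysates containing 100 mM N-ethylmaleimide, so that extraction adds as few disulfides as possible. If this alone reveals a measurable mixture, non-reduced lanes will do.
2. Each lysate gets split into SDS buffer at 0, 1, 4, 10 and 30% final β-mercaptoethanol. The spacing is only a first try. The upper end matters because a tail like this can stay partly linked in everyday reducing buffer.
3. All tubes get equal protein concentration, equal exposure time and ten minutes at 98°C.
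4. Each knockout gets its own gel, paired with wild type at every dose. A negative control without reductant will separate the non-reduced pair from the others. Intermediate doses take priority over replicates for now.
5. I will transfer everything, including the wells, and score oligomer as a share of monomer plus dimer plus oligomer, checking that it drops as monomer appears.
6. I will select the dose by where wild type shows both forms clearly, then hold it fixed for new preparations from all lines.

A knockout earns priority if it reproducibly departs from wild type, in the same direction across informative doses. If none does, redundancy becomes more plausible, though still unproven. Support for this assay is slim, and it measures how overexpressed protein withstands reductant, so it cannot tell me how much oligomer exists in a developing grain. For today, I recommend keeping seed of all three lines and postponing the crosses until these blots are done.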